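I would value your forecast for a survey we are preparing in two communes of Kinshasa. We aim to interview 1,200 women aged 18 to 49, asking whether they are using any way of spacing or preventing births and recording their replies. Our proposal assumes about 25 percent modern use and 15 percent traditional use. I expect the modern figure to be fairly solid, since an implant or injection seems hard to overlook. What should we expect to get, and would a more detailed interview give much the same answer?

Expect that a more detailed interview could raise both figures. At selected sites in DRC, Ghana, Kenya and Nigeria, describing and asking about each method after the open question usually adds a few percentage points to reported modern use, and sometimes more than ten. Even implant and injectable reports can roughly double. If your question yields 25 percent, the upper twenties is a reasonable planning figure after prompting. However, results differ between labs, and some find no modern gain, so measure it in your communes.

1. Start a pilot with this wording: "Between now and the last one month, did you or your partner do anything or try in any way to delay or avoid getting pregnant?"
2. Go through every method she has not named, describing it in detail and asking about it. Do this even after an initial no, and schedule longer visits. Covering only traditional methods would miss any modern gain.
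3. Keep her initial and prompted replies in different variables.
4. For each stage, count women using modern methods only, traditional methods only, both or neither. Treat withdrawal and periodic abstinence as traditional, and standard days and lactational amenorrhea as modern.
5. Apply two counting rules. Under most-effective-method coding, women using both types are modern only. Under any-use coding, they enter both totals. Modern methods may gain more under the first rule and lose that lead under the second.
6. Seek consent to check implant and injectable reports at the clinics, because additions may be real use or overreporting. If prompt-only reports are confirmed about as often as spontaneous ones, that points to missed use of those methods. Much lower confirmation suggests overreporting, though concealed use may be harder to verify.

Since you want traditional prevalence too, judge the pilot on both types. If the gains hold up, use the full interview and present both estimates under both rules, without calling the prompted one the true value.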